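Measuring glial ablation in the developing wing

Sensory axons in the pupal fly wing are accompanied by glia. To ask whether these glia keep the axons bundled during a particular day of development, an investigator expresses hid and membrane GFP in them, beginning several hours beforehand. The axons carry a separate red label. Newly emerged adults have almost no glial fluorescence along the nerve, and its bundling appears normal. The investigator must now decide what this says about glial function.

The result is informative only if the glia were absent on the day in question. Dying cells and uncleared membrane may continue to provide contact. Among pupal brain neurons, roughly half the membrane signal can persist two days after a hid driver starts, although almost none remains in adults. This guide rests on limited evidence, and wing glia may clear faster, so their removal must be timed directly.

Image ablated and control wings at the beginning, middle and end of that day. In the same nerve segment and depth, calculate R = mean GFP / mean reference signal, first confirming that ablation leaves the reference unchanged. For each age, loss equals 1 − mean R(ablated) / mean R(control).

Include a driver active at least a day and a half beforehand, since similar adult results can conceal very different pupal losses. Select the one leaving the least glial material that day without disrupting general wing development. Normal bundling argues against a glial requirement only over the interval in which the glia were mostly absent.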